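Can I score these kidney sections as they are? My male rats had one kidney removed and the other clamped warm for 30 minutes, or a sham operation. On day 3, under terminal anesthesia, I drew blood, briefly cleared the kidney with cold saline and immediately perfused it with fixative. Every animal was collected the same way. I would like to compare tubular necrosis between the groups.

Yes, score them normally. Cold saline matters when it fills a kidney during ischemia and the organ is then reperfused in a surviving rat. In that setting it can cause more persistent damage than warm clamping alone, though reports conflict and you would need an unflushed comparison to check. Your rinse came at collection, immediately before fixation, leaving no time for that necrosis to develop. Code the slides, score a fixed number of fields from the same regions while blinded, and compare groups using one summary score per rat.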